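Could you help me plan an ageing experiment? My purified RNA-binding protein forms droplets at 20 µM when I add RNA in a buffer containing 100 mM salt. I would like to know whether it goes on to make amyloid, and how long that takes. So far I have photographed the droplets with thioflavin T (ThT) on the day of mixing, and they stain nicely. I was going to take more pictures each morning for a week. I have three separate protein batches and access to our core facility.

Record ThT fluorescence from the whole sample, starting the moment you add RNA, and take your timing from that curve. Your fresh droplets probably stain because their viscous interior restricts the dye's rotation, so that glow does not establish amyloid. They could also look just as round and bright all week while fibrils accumulate. If you make brightening a condition for conversion, you could miss it altogether.

1. Put each batch in a sealed plate with 10–20 µM ThT. Read every 15 minutes, exciting at 440 nm and collecting at 485 nm, with constant temperature and identical agitation. Check beforehand that preformed fibrils do not saturate the detector.
2. Subtract a blank containing dye and your RNA. If you can, include a variant that makes droplets but no fibrils, such as a fibril-core deletion. Its droplets may well stain too.
3. Where the signal clearly outgrows control drift, compute f(t) = (F(t) − F0)/(Fplateau − F0), using the fresh droplet mixture for F0. Report the time to f = 0.5 across your batches. This need not be when half the protein has converted.
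4. Look at every trace. Time two phases separately, keep reading if there is no plateau, and describe a flat trace as no conversion detected.
5. Take fresh and aged samples for negative-stain electron microscopy. You can claim conversion when new, unbranched fibrils accompany a sustained rise, even if detergent dissolves them.
6. Seed parallel wells with preformed fibrils, which should bring the half-time forward, and confirm that a sample aged without ThT also makes fibrils.

Keep your photographs as a record of morphology. The plate cannot tell you whether fibrils grow inside or outside droplets, and if yours bind ThT poorly you will need electron microscopy at successive times. Proof of cross-β structure would take diffraction or structure determination.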